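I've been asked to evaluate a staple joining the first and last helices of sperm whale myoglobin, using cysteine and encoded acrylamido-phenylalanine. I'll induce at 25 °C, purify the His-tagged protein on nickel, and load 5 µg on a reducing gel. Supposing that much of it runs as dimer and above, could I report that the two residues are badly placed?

I'd be inferring geometry from the products of a reaction that can continue throughout purification. Such products depend on a molecule's surroundings as well as its shape, and one preparation can't distinguish those influences.

In this case the surroundings include a His tag and nickel resin, which together can give oligomers of this kind of myoglobin even at good sites. Why remains unknown. A good position and a bad one could thus give me the same gel, and my report might bury a working staple.

I could only report that the site needs testing tag-free, so I'd better start there. I'll stop translation before the tag with TAA, bind the protein to SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and elute towards 500 mM NaCl. I'll assess the position beside the unstapled parent only after a night near pH 8.5.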